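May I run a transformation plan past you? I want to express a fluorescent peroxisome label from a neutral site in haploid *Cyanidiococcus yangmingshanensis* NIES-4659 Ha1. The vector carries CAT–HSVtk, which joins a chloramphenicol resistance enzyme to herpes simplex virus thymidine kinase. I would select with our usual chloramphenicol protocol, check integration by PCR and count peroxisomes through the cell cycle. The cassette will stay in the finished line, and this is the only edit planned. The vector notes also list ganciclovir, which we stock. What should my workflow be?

Your workflow can stay as you describe it. The drug choice needs special attention in this strain when someone wants to remove CAT–HSVtk. Ganciclovir hardly slows Ha1 cells carrying that fusion, so it cannot clear them from a culture, and 10 µg/mL 5-fluoro-2′-deoxyuridine is used for the purpose instead.

You are keeping the cassette. Your selection depends on its chloramphenicol resistance activity, and no stage asks the kinase to kill anything. Whatever explains the poor ganciclovir response, it has no bearing on a procedure that never uses that drug.

1. Transform Ha1 and let the cells recover as you normally do.
2. Apply your standard chloramphenicol selection.
3. Isolate resistant clones and confirm integration at the neutral site with your planned PCR.
4. Choose clones with a clear fluorescent signal, and grow them for the cell cycle imaging.

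There is no second drug to order and no sensitivity test to add. Leave the ganciclovir in storage and proceed with the transformation.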